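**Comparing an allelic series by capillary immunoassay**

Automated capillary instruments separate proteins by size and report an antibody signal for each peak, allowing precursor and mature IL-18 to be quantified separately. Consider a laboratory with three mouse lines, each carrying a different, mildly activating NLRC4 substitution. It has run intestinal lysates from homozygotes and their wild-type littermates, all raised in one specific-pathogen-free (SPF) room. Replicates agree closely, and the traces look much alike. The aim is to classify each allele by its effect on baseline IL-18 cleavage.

A quick report would label all three alleles inactive, although any of them might increase cleavage. The normal flora drives substantial IL-18 production in every one of these intestines, and a modest genetic effect can be lost within it. Precise peak integration measures this background faithfully, and littermate controls merely balance it. The decisive change is to raise the animals germ-free, so that wild-type IL-18 becomes scarce and an allele that acts without microbes can stand out.

1. Screen serum IL-18 in each existing line. Blood may reveal a difference that gut tissue conceals, which helps decide which line to rederive first.
2. Arrange transfer of heterozygous embryos into germ-free recipients, and budget several months for derivation and breeding.
3. Mate the resulting heterozygotes to produce homozygous and wild-type littermates. Hold them in isolators until collection, with sterility verified by culture and 16S PCR.
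4. Give each allele four groups by including both genotypes under germ-free and SPF conditions. Match age and sex, and choose numbers from pilot variance. The SPF animals remain necessary because an allele that depends on microbial ligands could lose its phenotype in the isolator.
5. Take serum, then flush, weigh and snap-freeze whole ileum and colon. Epithelial preparations may show only precursor.
6. Run all four groups together at equal protein loading, with one mouse per capillary. Integrate the precursor and mature peaks, nominally 24 and 18 kDa, separately.
7. For each segment, calculate D, the mutant mean minus the wild-type mean, in each housing condition. Test D(germ-free) − D(SPF) as the genotype-by-housing interaction.

Only an enlarged mature peak supports increased cleavage, and it does not identify the protease or the producing cell. Masking is a likely explanation with a small evidence base, and it may not apply to every allele. Confirm in each line that removing microbes sharply lowers wild-type IL-18.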